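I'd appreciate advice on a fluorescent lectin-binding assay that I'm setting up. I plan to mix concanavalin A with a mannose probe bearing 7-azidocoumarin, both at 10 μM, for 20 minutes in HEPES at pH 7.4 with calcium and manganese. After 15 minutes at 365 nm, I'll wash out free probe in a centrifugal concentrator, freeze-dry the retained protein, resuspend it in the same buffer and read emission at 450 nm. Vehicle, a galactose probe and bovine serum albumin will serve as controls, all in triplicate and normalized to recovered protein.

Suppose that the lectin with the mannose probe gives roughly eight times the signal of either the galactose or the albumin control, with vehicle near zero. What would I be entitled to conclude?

The signal begins as a weakly fluorescent azide, of which only a minority is bound at 10 μM, given a rough dissociation constant of 30–150 μM. Irradiation converts it into protein adducts and free photoproducts, including fluorescent aminocoumarin. Some probe will attach through random encounters or stick through the dye, but the galactose probe shares those routes, and albumin provides a demanding test of hydrophobic sticking. Neither route readily explains an eightfold difference.

In the concentrator, adducts stay while free products pass through. Photolysed probe still carries mannose, however, so some can remain reversibly bound. With tenfold concentration and redilution, roughly 15–30% of that material would survive each cycle, leaving up to a few percent after three cycles and very little after five or six. After light washing, this could rival a small covalent yield. It would nevertheless be retained through mannose recognition, so it affects a claim about crosslinking without undermining one about binding.

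Freeze-drying removes no dye, though some protein may fail to redissolve and take its label with it. Normalizing to the soluble protein in the measured sample largely handles that loss. The remaining question is whether pH could alter the fluorophore. Lactone opening requires considerably more alkaline conditions, and protonation of an aminocoumarin requires strong acid. Every sample is read in the same buffer near pH 7.4, where neither process could plausibly generate an eightfold contrast.

The result would therefore support the intended conclusion that the probe binds concanavalin A selectively, in a mannose-dependent way, and gives a fluorescent readout after irradiation. The eightfold ratio is a signal contrast, rather than an affinity ratio or a labelling yield. If covalent attachment is also to be claimed, fluorescence should be shown to remain with the protein on a denaturing gel or after washing with excess methyl α-mannoside.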